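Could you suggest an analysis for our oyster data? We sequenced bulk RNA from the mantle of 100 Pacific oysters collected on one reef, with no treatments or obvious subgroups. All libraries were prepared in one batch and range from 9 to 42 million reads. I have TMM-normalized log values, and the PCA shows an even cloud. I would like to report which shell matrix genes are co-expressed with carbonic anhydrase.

Check each gene against library size first. Counts often rise faster or slower than the total, so one factor per oyster can leave or add trends that fake or mask co-expression. One batch and an even PCA do not exclude this. Compute Spearman correlations between every normalized gene and log total filtered raw counts. Only about 5% should exceed 0.2 in magnitude (2/√100). If so, proceed. If many more do, fit each gene's log expression against log library size and correlate the residuals, remembering that any biology tied to library size disappears too.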